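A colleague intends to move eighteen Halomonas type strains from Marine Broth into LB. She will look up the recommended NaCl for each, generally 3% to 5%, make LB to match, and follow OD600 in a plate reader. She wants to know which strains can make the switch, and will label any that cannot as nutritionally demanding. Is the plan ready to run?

The salt needs changing first. Matching the recommendation leaves around one Halomonas strain in five unable to grow in LB, mostly those listed, like hers, at no more than 5%. Simply increasing NaCl to 8% recovers about three in four such low-salt failures, so her label would often be wrong. A nutrient requirement can be claimed only when adding that nutrient restores growth. She should start all eighteen in LB at 8% total NaCl, give frozen inocula two weeks, and reserve 2% LB for those that struggle.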